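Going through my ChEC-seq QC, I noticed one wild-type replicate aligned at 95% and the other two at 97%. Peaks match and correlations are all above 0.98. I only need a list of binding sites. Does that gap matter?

No, that gap doesn't matter. Both 95% and 97% are excellent alignment rates, and a two-point difference usually reflects a little more adapter dimer, a few very short inserts or slightly lower read quality. Unaligned reads never enter peak calling, and your matching peaks and correlations show that the replicates agree. Keep all three.

To get your list of binding sites, I would do the following:

- Call peaks on each replicate against your free MNase control, since MNase also cuts accessible promoters on its own. With MACS2, a q-value of 0.01 is a reasonable start. Use BAMPE mode for paired reads and set the correct genome size, about 12 million bases for budding yeast.
- Keep sites found in at least two of the three replicates. Require all three if false positives would be costly, for example when choosing sites to mutate.
- Remove the usual artifact regions, such as rDNA and mitochondrial DNA.
- Use the pooled reads to refine the summits, then rank sites by enrichment over the control. Recording replicate support alongside each site lets you tighten the list later without rerunning anything.

If your protein recognizes a known motif, it should be enriched near the strongest sites. Search about 50 to 100 bp on either side of each summit, because MNase cuts beside the bound protein and the summit may be offset from the motif.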